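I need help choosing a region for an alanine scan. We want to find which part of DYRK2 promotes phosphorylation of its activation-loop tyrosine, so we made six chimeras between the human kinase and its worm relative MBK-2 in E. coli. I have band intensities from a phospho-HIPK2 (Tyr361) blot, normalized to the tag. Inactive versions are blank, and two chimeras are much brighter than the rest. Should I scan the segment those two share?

Picking the brightest chimeras could send you after a segment that merely supplies extra tyrosines for the antibody to bind. Your blank controls cannot exclude this, since inactivation erases autophosphorylation everywhere. Nor can homology or precedent: this reagent is used for the DYRK1A loop but still sees bacterial DYRK1A-Y321F. How much off-site binding contributes to your bands is unknown.

Before scanning, replace the loop tyrosine with phenylalanine in both parents and each chimera you intend to compare. Express each beside its unmodified and inactive counterparts, and probe with your antibody, anti-phosphotyrosine and anti-tag. Calculate (phospho-signal − inactive background) / tag signal, dropping constructs with barely visible tag.

If the substitutions abolish your band while phosphorylation elsewhere persists, the ranking is a reasonable guide. If the band persists, it does not specifically report the loop, and subtraction will not rescue it because the substitution may alter activity. If all phosphorylation vanishes, the test is inconclusive. In either of those cases, examine the loop phosphopeptides by tandem mass spectrometry before committing to a segment.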